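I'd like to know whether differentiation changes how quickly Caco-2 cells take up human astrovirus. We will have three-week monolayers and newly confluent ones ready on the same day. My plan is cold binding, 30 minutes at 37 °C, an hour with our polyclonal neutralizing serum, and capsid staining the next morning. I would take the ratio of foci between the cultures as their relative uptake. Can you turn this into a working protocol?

Your serum goes on after only 30 minutes, which may be long before most of the virus can escape it. There is a human astrovirus for which half-escape in Caco-2 cells takes roughly two hours with one polyclonal serum and one hour with one monoclonal, although measured genome release is halfway at about 45 minutes. Your serum's timing is unknown, and you risk dividing one tiny count by another.

First, make a time course in each culture type, with no other treatment. Bind virus cold, wash cold, and warm for 0, 30, 60, 120, 180 and 240 minutes. At every time, give half the replicate wells serum and the rest medium alone. Use exactly the same serum dilution, exposure and temperature throughout.

Second, stain and divide the foci in serum wells by those in their untreated partners. Do this separately for each culture, because differentiation could also change binding or later steps of infection.

Third, look at the unwarmed serum wells, which should be nearly blank in both cultures. If they are not, check that the plates stayed cold, or increase or replace the serum, and rerun both.

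Fourth, find two neighboring warmed times, t1 and t2, whose escaped fractions, f1 and f2, lie below and above one half. Then calculate:

Half-time = t1 + (t2 − t1) × (0.5 − f1) ÷ (f2 − f1)

If a culture has passed half by 30 minutes, collect earlier points before calculating. If it is under half or still rising at four hours, collect later ones.

Finally, present the ratio as a difference in escape time, since this assay does not time physical uptake directly. See whether an antibody-free measurement, such as neutral red genome release, gives a similar ratio. Redo the curves if you change the serum or handling.

For this batch, replace the single 30-minute comparison with the two full curves.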